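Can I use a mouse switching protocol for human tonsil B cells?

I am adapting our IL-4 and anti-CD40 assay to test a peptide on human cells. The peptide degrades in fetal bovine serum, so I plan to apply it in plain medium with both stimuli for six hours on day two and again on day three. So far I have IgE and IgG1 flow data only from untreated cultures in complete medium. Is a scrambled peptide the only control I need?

Best answer: You also need to test the medium change. In mouse B cells, serum glucocorticoids promote IgE switching, so two six-hour gaps reduce IgE with little effect on IgG1. Supplying about 100 ng/mL dexamethasone or corticosterone during the gaps restores it without protein. Your scrambled control would share any such loss and could not reveal it.

Do not assume human cells behave the same way. Check by dividing each donor's cells into uninterrupted serum, plain-medium gaps, and gaps with a dexamethasone series spanning 100 ng/mL. Keep stimuli, solvent and washing equal, and restore serum after each gap.

At your usual harvest, strip receptor-bound IgE, then fix and stain intracellularly for both isotypes. The mouse procedure is one minute in 0.1% trypsin followed by cold serum, which you should verify on your cells.

If the gaps lower IgE, divide the percentage points regained with steroid by the points lost without it. Pick the dose giving about one, and use it with both peptides. If nothing is lost, omit the steroid.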